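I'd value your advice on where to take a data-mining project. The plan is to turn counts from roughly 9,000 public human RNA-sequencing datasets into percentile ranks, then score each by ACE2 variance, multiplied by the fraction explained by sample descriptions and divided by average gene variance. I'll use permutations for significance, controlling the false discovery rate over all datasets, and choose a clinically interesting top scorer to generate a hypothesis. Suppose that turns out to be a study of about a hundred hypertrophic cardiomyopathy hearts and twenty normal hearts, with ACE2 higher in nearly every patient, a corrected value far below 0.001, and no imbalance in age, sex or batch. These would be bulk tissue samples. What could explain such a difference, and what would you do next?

Percentile ranks put different datasets on a common scale, and your score favours those where ACE2 varies unusually widely and in step with the sample labels. So my first thought is whether picking a top scorer from 9,000 could manufacture the association. That would need chance to be a credible explanation, but your false discovery control already covers the whole search, and noise will not lift nearly all of a hundred patients above twenty controls. Selection may flatter the effect size somewhat, but I would accept that ACE2 RNA is higher in these hearts.

Why would it be? Bulk tissue reflects both which cells are present and what each expresses. Cardiomyocytes may be raising ACE2 under hypertrophic stress, plausibly as compensation, since the enzyme converts angiotensin II to angiotensin 1-7, which opposes hypertrophy and fibrosis. Alternatively, remodelling may have changed the proportion of ACE2-rich cells such as pericytes. Treatment or the region sampled could also contribute.

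Next I would go back to the counts for a fold change, look at medication and sampling records, and see whether ACE2 follows pericyte markers such as RGS5 or stress markers such as NPPB. Then I would use independent hearts, with single-nucleus sequencing to locate the increase and immunostaining or an activity assay to see whether protein follows. Your working hypothesis is that hypertrophic remodelling raises cardiac ACE2, and it is well worth pursuing.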